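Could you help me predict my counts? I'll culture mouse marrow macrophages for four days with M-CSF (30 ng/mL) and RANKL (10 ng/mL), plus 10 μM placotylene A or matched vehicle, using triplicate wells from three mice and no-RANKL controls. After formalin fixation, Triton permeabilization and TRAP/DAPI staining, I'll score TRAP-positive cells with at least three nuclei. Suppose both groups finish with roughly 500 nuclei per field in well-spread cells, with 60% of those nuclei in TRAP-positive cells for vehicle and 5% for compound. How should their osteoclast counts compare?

Let's turn the percentages into nuclei first. With vehicle, 60% of 500 gives us 300 nuclei per field in TRAP-positive cells. With compound, 5% gives us 25. That is a twelvefold difference in the material from which scorable osteoclasts can be made.

Now we ask whether anything besides differentiation separates the wells. Placotylene A could kill precursors or stop them growing, and sparse cultures fuse poorly. To explain a drop this large, though, we would need substantial cell loss, and both groups finish with about 500 nuclei in well-spread cells. That doesn't exclude subtle stress, but it makes general toxicity a poor explanation. The solvent is matched, and similar final densities mean we are comparing percentages with the same denominator.

Next we ask whether the conversion from nuclei to cells cancels between groups. It does only if the TRAP-positive nuclei are packaged similarly. If, as a rough example, all sit in cells averaging five nuclei, we get 60 osteoclasts against five. But some will be in cells with only one or two nuclei, probably more so with compound, where suitable fusion partners are scarce, and that widens the gap. Very large vehicle osteoclasts would narrow it. To erase it, however, they would need to average nearly 40 nuclei each while the treated cells packed almost perfectly into threes, since 25 nuclei can make at most eight scorable cells. That combination is implausible.

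So we should expect far fewer osteoclasts with placotylene A, roughly a 90% reduction or more. A reasonable rough prediction is 30 to 60 per field with vehicle and zero to five with compound, with essentially none in the no-RANKL wells. The ratio needn't be exactly twelve, but the result would support inhibition of osteoclast differentiation with the precursor population preserved.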